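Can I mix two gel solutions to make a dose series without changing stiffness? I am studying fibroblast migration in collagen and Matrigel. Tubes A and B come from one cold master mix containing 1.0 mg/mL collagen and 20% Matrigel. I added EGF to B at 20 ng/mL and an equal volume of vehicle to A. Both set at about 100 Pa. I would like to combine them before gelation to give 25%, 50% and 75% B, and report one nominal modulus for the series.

Yes, that is reasonable. Matched gels can give softer blends when one is dilute collagen and the other is Matrigel, because each network is thinned by the other solution and the fibrils lose connections. Your tubes come from the same master mix. Every ratio therefore has the same collagen and Matrigel concentrations, and neither network is diluted by combining them. Only the EGF varies, at a level far too low to contribute structurally.

Keep both tubes on ice and combine A and B at 3:1, 1:1 and 1:3 to obtain starting EGF concentrations of 5, 10 and 15 ng/mL. Pipette gently with chilled tips to avoid bubbles. Cast equal volumes promptly, and let all the gels set at 37 °C for the same time. Put the corresponding EGF concentration in the overlying medium, since it will otherwise diffuse out.

Report a nominal modulus of about 100 Pa, stating that it was measured on A and B. You can then analyse migration against dose in the usual way.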